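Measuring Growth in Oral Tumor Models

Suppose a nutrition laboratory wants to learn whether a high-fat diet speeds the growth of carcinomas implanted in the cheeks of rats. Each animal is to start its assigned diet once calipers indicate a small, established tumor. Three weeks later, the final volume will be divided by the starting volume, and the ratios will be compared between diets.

The starting volume needs validation. In irradiated mouse P029 cheek tumors, followed by one observer with access to past readings, calipers showing 100 mm³ often correspond to almost nothing on CT and record about 60% of CT volume changes. Whether rats behave similarly is an open question. To check, mix vehicle-injected and enrollment-stage animals. An observer unaware of implantation or prior values measures each twice, with reshuffling between rounds, scoring impalpable tumors as zero. Use blinded calipers for entry only if the groups separate consistently, and verify baselines by imaging before calculating ratios.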